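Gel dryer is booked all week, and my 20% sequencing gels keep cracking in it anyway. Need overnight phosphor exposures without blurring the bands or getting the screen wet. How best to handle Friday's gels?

Skip the drying and expose them wrapped and frozen, assuming your label is ³²P. Freezing stops the diffusion that blurs short products overnight.

1. Remove one plate and transfer the unfixed gel onto old X-ray film or plastic wrap, since 20% gels stick poorly to paper.
2. Blot off any buffer and cover with one smooth layer of wrap. Roll out bubbles, then fold and tape the edges underneath.
3. Wipe the outside dry and put it against a freshly erased screen in a cassette that gives even contact without squashing it.
4. Seal the cassette in a plastic bag and lay it flat at −20 °C. Check first that your screen's manufacturer allows cold exposures.
5. Let it reach room temperature inside the bag, about an hour, so condensation stays off the screen. Open it in dim light and scan promptly.

If the screen can't go in the freezer, try two to four hours at room temperature, which usually costs little resolution at 20%. For faint bands, film with an intensifying screen at −80 °C is the fallback. With ³⁵S or ³³P, water and wrap absorb much of the signal, so air-dry between cellophane sheets instead.

If nobody can scan on Saturday, frozen gels can wait until Monday, though strong bands may saturate, so take a short exposure on Friday first.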